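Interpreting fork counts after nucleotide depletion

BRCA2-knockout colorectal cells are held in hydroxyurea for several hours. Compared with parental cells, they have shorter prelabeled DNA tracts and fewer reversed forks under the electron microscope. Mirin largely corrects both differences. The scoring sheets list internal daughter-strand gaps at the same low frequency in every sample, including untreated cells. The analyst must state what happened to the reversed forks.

Rescue by mirin is ambiguous when repriming is elevated, because the inhibitor also suppresses detectable gaps and may channel those forks into reversal. Here, gaps neither rise with treatment nor fall with mirin, so there is no sign of that competing route, and the ordinary interpretation applies. Calculate the reversed fraction and median tract length for each replicate, then compare knockout cells, with and without mirin, against the parent. Since both measures fall and both recover, report that the findings support degradation of reversed forks by MRE11.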